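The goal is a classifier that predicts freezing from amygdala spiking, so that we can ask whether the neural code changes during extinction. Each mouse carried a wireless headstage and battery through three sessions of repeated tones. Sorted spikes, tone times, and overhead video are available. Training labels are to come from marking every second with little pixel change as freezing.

The classifier inherits whatever its labels mean, so start with how a motionless frame arises. Fear produces stillness, but so does resting a burdensome headstage against the floor or wall. A mouse propped nose down or with its head tilted may be doing either.

In a session of length T, let C be clear freezing time and A be ambiguous stillness. If an unknown fraction q of A is freezing, then

true freezing fraction = (C + qA)/T.

Motion thresholding assumes q = 1, and rejecting propped bouts assumes q = 0. Human reviewers see the same posture and cannot supply q. Video therefore gives only the bounds C/T and (C + A)/T. If q shifts across sessions, changing labels could masquerade as a changing code.

The remedy is to shrink A physically. Evidence on its size is thin, so film habituated, unconditioned mice side-on for whole sessions, with and without the headstage, comparing movement, stillness, and propping. Lighten or support the load until posture is normal.

For existing recordings, train under both labelings if A is small. If it is large, abandon the classifier, compare tone responses with baseline, and obtain freezing from separate, device-free mice given identical training.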